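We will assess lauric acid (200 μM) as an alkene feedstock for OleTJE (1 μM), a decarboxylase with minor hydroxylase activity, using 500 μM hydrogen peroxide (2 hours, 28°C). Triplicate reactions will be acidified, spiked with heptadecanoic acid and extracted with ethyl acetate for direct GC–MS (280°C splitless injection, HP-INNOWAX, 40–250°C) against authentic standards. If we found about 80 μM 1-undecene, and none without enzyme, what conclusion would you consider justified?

The authentic standard establishes the product's identity, and the blank shows that its formation requires enzyme. That blank would not reveal enzyme-made 3-hydroxylauric acid losing water and carbon dioxide in the hot inlet, which could also give 1-undecene. To change the conclusion, though, this route would have to supply tens of micromolar alkene. Hydroxylation would need to be a major pathway, and its product would need to fragment efficiently during a brief passage through the inlet. Here hydroxylation is minor, only part of it gives the 3-hydroxy isomer, and only part of that would decompose this way. Any contribution should be small beside 80 μM.

The justified conclusion is that OleTJE decarboxylates lauric acid to 1-undecene with hydrogen peroxide in about 40% yield under these conditions. That represents roughly 80 turnovers per enzyme over two hours, with about 16% of the supplied peroxide accounted for as alkene. Lauric acid is a workable substrate for terminal alkene production at this analytical scale.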